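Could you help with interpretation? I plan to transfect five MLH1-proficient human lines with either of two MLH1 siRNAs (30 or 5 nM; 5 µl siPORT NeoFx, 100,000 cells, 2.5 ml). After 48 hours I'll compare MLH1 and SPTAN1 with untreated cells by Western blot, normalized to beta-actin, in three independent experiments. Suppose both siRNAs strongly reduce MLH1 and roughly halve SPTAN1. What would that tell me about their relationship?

Your untreated cells differ from the knockdowns in receiving neither reagent nor RNA, so the first question is whether transfection alone could halve SPTAN1. Your reagent is 0.2% by volume, an ordinary dose. The siRNA amounts are 75 and 12.5 pmol, or roughly 10⁸ molecules per cell supplied, although little reaches the cytosol. Competition for the silencing machinery is possible at 30 nM but less likely at 5 nM.

Stress can cause caspases and calpain to cleave SPTAN1. However, losing half relative to actin across five lines would probably require substantial injury, with rounding, detachment and fragments near 150 or 120 kDa. A few percent of dying cells would not do it. A shared sequence-specific off-target is also unlikely with two different siRNAs.

Timing matters too, because spectrin is fairly long-lived. If MLH1 takes roughly a day to fall and your cells double daily, the remaining day allows about a twofold dilution. Halving is therefore feasible, but suggests either strongly reduced production or faster degradation.

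The likeliest reading is that MLH1 helps maintain SPTAN1 protein levels in these lines. It would not show direct binding, distinguish transcription from protein stability, or implicate mismatch repair itself. Since your comparison does not formally exclude a transfection effect, include a non-targeting siRNA at matching doses and inspect the blot for cleavage fragments. I would expect that control to leave SPTAN1 near untreated levels. SPTAN1 mRNA measurements and rescue with siRNA-resistant MLH1 would then clarify the dependence.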